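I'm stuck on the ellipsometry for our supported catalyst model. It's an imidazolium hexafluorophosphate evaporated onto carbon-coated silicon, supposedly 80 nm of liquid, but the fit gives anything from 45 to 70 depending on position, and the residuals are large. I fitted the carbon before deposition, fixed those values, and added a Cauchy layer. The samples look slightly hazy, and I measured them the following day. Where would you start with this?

Your film has most likely dewetted into droplets, which would explain the haze, scattered thicknesses and poor fit. Check under a reflected-light microscope, or by tapping AFM if that's inconclusive. If you see droplets, the Cauchy thickness isn't meaningful, and an effective medium layer only helps when they're much smaller than the wavelength.

Measure a fresh sample immediately, keeping it under dry nitrogen, and repeat over a few hours. If it starts hazy, it probably grew as droplets, so try freshly deposited or briefly plasma-treated carbon (refitted afterwards), or a longer alkyl chain. Failing that, get the mean thickness from AFM droplet volumes.

If the film proves continuous, suspect carbon thickness variation. Map the carbon before deposition, remeasure the same spots, and fix the liquid's index near 1.41, fitting only thickness.

Ionic liquids can also lift thin evaporated carbon, invalidating your fixed values. That's uncertain on silicon, so check gaps or pinholes for carbon-thickness AFM steps, and use less liquid if you find them.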